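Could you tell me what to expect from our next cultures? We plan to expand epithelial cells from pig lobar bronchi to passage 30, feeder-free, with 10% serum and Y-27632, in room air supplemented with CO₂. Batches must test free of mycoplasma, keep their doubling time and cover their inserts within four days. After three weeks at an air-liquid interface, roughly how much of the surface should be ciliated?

Most people would ask about mycoplasma after so many passages, but your testing covers that. I am more struck that your other criteria are met before differentiation even begins. When a process has several stages, counting everything that reaches an early one inflates the number expected to finish. In some mouse prostate tumours, for instance, glands shed their surrounding muscle before they invade, so tallying unsheathed glands exaggerates invasion.

A covered insert is your early stage, and three weeks of survival and maturation is the finish. Your batches will probably qualify, yet I expect almost no epithelium left to score. That forecast comes from how these particular cells behave: after some 30 passages in room oxygen, they nearly always round up and detach within about two weeks at the interface. Their growth and markers give no warning, the cause is unknown, and differentiating them in low oxygen doesn't help.

Change the expansion gas to 2% O₂, 5% CO₂ and balance nitrogen, beginning at isolation, with Y-27632 at 10 µM. Return to room oxygen for differentiation, and keep the inhibitor, since late-passage sheets generally develop gaps without it. You can then expect some cilia, though fewer than in young cultures. The evidence is too thin for a percentage, so get your estimate by staining passage 30 pilot inserts from each donor after at least three weeks.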